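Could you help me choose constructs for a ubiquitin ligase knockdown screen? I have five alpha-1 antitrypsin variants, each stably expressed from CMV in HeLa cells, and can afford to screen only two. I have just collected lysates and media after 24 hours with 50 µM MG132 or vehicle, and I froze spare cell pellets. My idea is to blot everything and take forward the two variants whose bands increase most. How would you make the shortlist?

Run RT-qPCR on those pellets before ranking anything. Despite CMV, that exposure can lower transgene mRNA and cut protein severalfold in lysate and medium, so you could discard a real proteasome substrate. Evidence is limited and the direction varies, so check each line. Use DNase, controls without reverse transcriptase and stable reference genes, then compare 2^(−ΔΔCt) with the protein fold change. Where both fall, leave the variant unranked. Pilot 1–10 µM for 2–8 hours, seeking polyubiquitin accumulation with mRNA and viability preserved, and shortlist variants whose loss slows in a short chase.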